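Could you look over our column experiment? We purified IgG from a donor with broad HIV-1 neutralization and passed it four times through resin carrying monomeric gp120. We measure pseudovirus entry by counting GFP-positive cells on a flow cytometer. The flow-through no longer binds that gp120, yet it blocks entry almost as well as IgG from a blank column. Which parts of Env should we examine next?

Broad responses against the N332 glycan supersite often survive gp120 depletion, perhaps as many as half, so your flow-through could contain one. Examine that site alongside the apex, interface and gp41.

Titrate the IgG against single and double supersite glycan knockouts and their parent pseudoviruses. Doubles matter because antibodies can use neighboring glycans. Divide mutant IC50 by parent IC50, and look for clear increases in more than three backgrounds, preferably across subtypes. Consistent increases outweigh the column result.

Laboratories disagree on how often depletion fails, so compare both assays for each donor.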